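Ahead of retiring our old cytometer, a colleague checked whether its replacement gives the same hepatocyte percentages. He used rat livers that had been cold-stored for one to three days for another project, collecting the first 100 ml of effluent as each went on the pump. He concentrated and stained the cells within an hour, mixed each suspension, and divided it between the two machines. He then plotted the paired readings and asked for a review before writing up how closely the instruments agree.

Early effluent from stored livers deserves a second look whenever it is used to decide which organs are most injured. Severe ischemia delays the appearance of intact hepatocytes, so the early percentage can put groups in the wrong order, and the accumulated recirculating perfusate is needed instead.

Here, each comparison is between two halves of one suspension. Whatever the liver had released by then is equally represented on both machines, so release timing cannot create a difference between them. His choice of sample is fine, and an ordinary agreement analysis should go ahead.

He should apply equivalent gates on both instruments, taking ASGR1-positive, CD45-negative, SE1-negative cells as a percentage of whole nucleated cells. For each pair, he should subtract the old reading from the new and plot that difference against their mean. The average difference estimates bias. If the differences are roughly normal with even spread, that average plus or minus 1.96 standard deviations gives limits of agreement to compare with the lab's tolerance. No perfusion needs repeating.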